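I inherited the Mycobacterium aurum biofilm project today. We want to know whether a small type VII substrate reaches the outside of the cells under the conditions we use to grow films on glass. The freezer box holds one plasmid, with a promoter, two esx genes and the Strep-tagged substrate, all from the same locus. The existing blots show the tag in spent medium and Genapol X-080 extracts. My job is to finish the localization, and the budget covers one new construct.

What I need is a strain that makes the protein but gives an empty extract. My first instinct is to replace the secretion motif tyrosine with alanine. Yet getting into the medium and becoming extractable can have different requirements. I could lose the medium band, keep the entire detergent band, and talk myself into calling a real signal background. I have no assurance that altering both conserved residues would help.

Since this substrate comes with its own esx pair, I will spend the money on deleting those two genes. That can remove it from both fractions. Perhaps the Esx proteins contribute targeting information, but that is unresolved. The evidence is slight and may not carry over to my organism, so I have to validate the strain myself.

First, I will draw the deletion boundaries so that the promoter, the substrate's ribosome-binding site and its full coding region survive, with motif and tag untouched.

Second, I will process old and new strains together and blot whole cells, spent medium, extract and post-extraction pellet. I will skip soluble and insoluble lysate fractions, which could look identical whether or not export occurs.

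Third, I will check production. A barely visible cellular band would make a blank extract meaningless. I will not expect extra protein inside, though, because blocked substrates often fail to pile up.

Fourth, I will probe a cytosolic marker for leakage and a native surface protein for normal export and extraction.

I will call the control good if the tag is clearly in the cells and in neither medium nor extract. Should it still extract, I must consider chromosomal esx stand-ins, pair-independent export and nonspecific extraction, and ask for a mutant of the responsible secretion system.

Finally, I will immunostain unbroken cells. I cannot write "surface-exposed" on the strength of detergent alone.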